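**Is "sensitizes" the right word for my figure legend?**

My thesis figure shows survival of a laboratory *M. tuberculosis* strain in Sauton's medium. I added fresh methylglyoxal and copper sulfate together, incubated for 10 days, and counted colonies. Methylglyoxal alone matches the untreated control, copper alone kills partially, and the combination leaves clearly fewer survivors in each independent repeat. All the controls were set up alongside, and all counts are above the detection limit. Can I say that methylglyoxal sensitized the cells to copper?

That pattern arises when a compound that is harmless alone makes copper more lethal, so your reading is correct.

The trouble with these assays comes when an aldehyde is judged on a schedule that hides or reverses its effect. Methylglyoxal given ahead of copper protects the cells. Para-hydroxybenzaldehyde sensitizes with a 24-hour lead but appears to protect when added at the same time. Someone borrowing one compound's timing for the other could wrongly dismiss it.

You added methylglyoxal together with copper, which is its sensitizing schedule, and there was no earlier exposure. You need no extra arm to support your statement.

Summarize each repeat at each copper dose as I = log10(combination / methylglyoxal only) − log10(copper only / untreated), and plot the values with their spread. Negative values express the sensitization you describe.

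A suitable legend is: "Methylglyoxal added simultaneously with CuSO4 sensitized *M. tuberculosis* to copper in Sauton's medium." Give the strain, doses and incubation time, and keep the claim to those culture conditions.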